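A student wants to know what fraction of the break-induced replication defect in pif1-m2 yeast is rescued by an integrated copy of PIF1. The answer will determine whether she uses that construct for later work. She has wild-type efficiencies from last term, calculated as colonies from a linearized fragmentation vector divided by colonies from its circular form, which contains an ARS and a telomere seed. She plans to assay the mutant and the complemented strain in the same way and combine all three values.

Question 1. Why might her plan misstate the rescue?

Answer. The seed-bearing circle can yield few or no pif1-m2 transformants, although it requires no repair. The mutant's efficiency would then be inflated or undefined. Adding PIF1 could raise the denominator as well as the numerator, disguising real rescue. This failure is known from one vector in S288C, with the mechanism untested, so she should pilot circles with and without a seed.

Question 2. How should she obtain the rescued fraction?

Answer. She should transform portions of each competent preparation with 100 ng of linear vector or 100 ng of a seed-free CEN/ARS plasmid bearing the same marker. Efficiency, E, is linear-vector colonies divided by control colonies, each corrected for the fraction plated. The rescued fraction is (E complemented − E mutant) / (E wild type − E mutant), assessed over at least three independent experiments.

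Question 3. Can last term's wild-type value go into that formula?

Answer. It cannot. A control that transforms better lowers the new efficiencies, so the old baseline would make complete rescue appear partial. All three strains need the same seed-free control.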